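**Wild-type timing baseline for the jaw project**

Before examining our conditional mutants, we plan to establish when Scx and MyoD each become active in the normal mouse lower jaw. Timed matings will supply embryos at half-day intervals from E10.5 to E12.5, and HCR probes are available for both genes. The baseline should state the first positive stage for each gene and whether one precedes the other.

1. **Freeze unfixed embryos in OCT at every stage, including those that look negative in whole mount.** Fresh-frozen sections show low facial Scx at E11.5. Fixed whole mounts show none in the jaw at that age, even when doubled probe labels ribs and limb well, so they could set the baseline late.
2. Cryosection the face and run HCR for both genes on the slides, because comparing onsets requires a common preparation.
3. Use the confocal and omit clearing. The step responsible for the whole-mount miss is unidentified, so follow the complete section workflow.
4. Acquire a no-probe slide with matching settings, since weak signal must be distinguished from tissue background.
5. Verify that the signal falls in the lower jaw, because expression elsewhere in the face does not date it.
6. Log each earliest detection with its method. A positive at the youngest stage means onset at or before that age. If the genes tie, leave the order blank and collect younger embryos.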